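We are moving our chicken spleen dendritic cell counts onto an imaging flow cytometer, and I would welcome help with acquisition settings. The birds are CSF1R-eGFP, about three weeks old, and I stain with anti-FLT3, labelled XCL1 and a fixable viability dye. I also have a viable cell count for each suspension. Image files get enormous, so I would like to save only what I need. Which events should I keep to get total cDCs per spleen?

The customary shortcut is to save only green events, but that permanently discards about 20% of splenic cDCs. Their reporter is dim or off even though their surface CSF1R equals that of other cDCs. This is a property of the cells, so changing instruments will not rescue them.

Save all single leukocytes, with no eGFP condition, and spread the run over several files if necessary. During analysis, exclude dye-positive cells, because XCL1 sticks to dead cells. Graph FLT3 intensity against XCL1 intensity, your XCR1 readout, for everything left. Draw the region around the FLT3-high XCR1-positive group, using a fluorescence-minus-one sample acquired on this instrument for the XCR1 cutoff. Leave out the weaker FLT3 staining.

Divide events in that region by live singlets and multiply by the viable cells recovered.

Finally, browse the region's eGFP images alongside those from a non-transgenic bird. Some cDCs should look dark, and they stay in your total. If none do, inspect your collection settings. The 20% figure is provisional, so establish your own value for each bird.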